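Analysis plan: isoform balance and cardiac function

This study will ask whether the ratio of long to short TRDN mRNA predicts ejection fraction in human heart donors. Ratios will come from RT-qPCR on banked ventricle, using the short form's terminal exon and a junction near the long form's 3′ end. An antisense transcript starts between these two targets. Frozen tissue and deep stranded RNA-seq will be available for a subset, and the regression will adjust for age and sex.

The numerator will be verified before any model is fitted. In mouse heart, a separate sense RNA starts next to this gene's antisense promoter and shares the long form's late exons. Whether humans make it is unknown. If they do, our ratio would mix two transcripts, and an association could belong to either. Spanning a junction would not help, because both would contain it.

We will locate the promoter from cardiac open chromatin, H3K4me3 and H3K27ac data. The deciding check will be a search of our sense-strand reads for a nearby exon with splices into later TRDN exons and none from earlier ones.

If it is present, we will establish by western blot which protein isoforms the tissue contains. We will then try an amplicon running from a host exon before the promoter to a long-form exon beyond it. Validation will compare tissue making long triadin with tissue containing the internal RNA but no long protein.

If well-covered data show no internal RNA, the original ratio enters the regression. Otherwise, the regression waits for a validated numerator.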